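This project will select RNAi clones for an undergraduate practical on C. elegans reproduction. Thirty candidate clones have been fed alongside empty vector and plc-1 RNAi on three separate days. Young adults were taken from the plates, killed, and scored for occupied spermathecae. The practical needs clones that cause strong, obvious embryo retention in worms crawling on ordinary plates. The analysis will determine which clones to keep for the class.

The phenotype wanted is strong retention in freely moving worms, which is the condition in which these animals lived until scoring. Normal counts can mislead when they are used to rule out any role in contractility, because a knockdown may look normal on plates yet fail transit under immobilization, possibly through losing help from body movement. Such a clone would be of no use in this practical. Selection will therefore rest on the counts, with no filming of low scorers.

1. We will confirm that plc-1 gives nearly complete occupancy on each day and that empty vector stays low. Any day that fails this check will be repeated.
2. We will divide occupied spermathecae by spermathecae scored for each clone and day, and note embryo fragments.
3. We will rank clones by their increase over the same day's empty vector.
4. We will keep those with a large increase on all three days and drop the rest.

Dropped clones will be recorded as showing no consistent, strong retention in freely moving animals under these feeding conditions.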